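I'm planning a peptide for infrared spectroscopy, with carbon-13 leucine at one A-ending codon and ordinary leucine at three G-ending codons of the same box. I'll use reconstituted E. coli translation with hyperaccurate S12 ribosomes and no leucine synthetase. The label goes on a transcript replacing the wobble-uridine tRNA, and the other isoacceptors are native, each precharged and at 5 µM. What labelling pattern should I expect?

Your label depends on a stripped-down molecule reaching a site that better-equipped ones also visit. Correct pairing doesn't guarantee possession when a rival suits the machinery better. One RNA polymerase shows this with a primer that has an extra matching base: it works feebly, then fails once a certain nucleotide is supplied, probably because that nucleotide takes the active site.

Your rival is the native reader of the G-ending codons, whose modifications probably improve its dealings with EF-Tu and the ribosome. Expect it to hold its own three positions well, but also to put ordinary leucine into some of the fourth. I can't give a fraction for your mixture. The isotope-shifted band would be too weak, which you might mistake for a structural effect.

Hyperaccurate ribosomes won't close this route, since they reject anticodon G against a third-position A yet admit C. Make all the competing leucine tRNAs as transcripts, so that they are evenly matched, and keep those ribosomes. At equal charged concentrations, expect the intended reader to supply roughly three quarters or more of each codon. Confirm equal charging, then measure the heavy and light shares on a reporter for each codon by mass spectrometry, subtracting natural isotope overlap for peptides within four daltons.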